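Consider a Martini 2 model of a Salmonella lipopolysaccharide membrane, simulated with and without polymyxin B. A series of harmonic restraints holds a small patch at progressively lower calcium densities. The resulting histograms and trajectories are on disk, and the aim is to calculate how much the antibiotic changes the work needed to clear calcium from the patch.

First inspect every window for freezing. Profiles come from F = −RT ln P, with P the unbiased probability, so they reflect whichever physical state was sampled. Calcium loss can immobilize Martini 2 sugars, ions and water, and polymyxin can advance that onset, possibly reversing its apparent effect.

Immobilized beads keep their positions. It follows that equal-duration, time-averaged maps of those components develop sharp spots, while phosphate fluctuations, √⟨|x − ⟨x⟩|²⟩, fall below the unbiased, peptide-free value. Compare profiles only where both systems stay mobile. Evidence across compositions is thin, so confirm the direction atomistically.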